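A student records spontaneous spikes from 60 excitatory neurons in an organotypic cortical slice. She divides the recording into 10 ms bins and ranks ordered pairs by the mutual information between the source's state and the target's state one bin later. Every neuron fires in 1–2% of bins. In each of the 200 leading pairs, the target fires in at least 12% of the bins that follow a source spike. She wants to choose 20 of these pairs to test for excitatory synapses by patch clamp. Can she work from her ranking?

Start with what a synapse does. An excitatory input from i briefly raises the chance that j fires, leaving an excess of spikes just after i's.

To measure this, mark each bin 1 for firing or 0 for silence. Count the combinations of i's present state and j's next state as n11, n10, n01 and n00. Dividing by their total N gives probabilities p(a,b), and summing rows and columns gives p(a) and p(b). The mutual information is then

MI = Σ p(a,b) log2[p(a,b) / (p(a)p(b))].

This quantity grows with departures from independence in either direction. A source that predicts silence can therefore score as highly as one that predicts firing. When such anticorrelated, mostly unconnected pairs crowd the top of a ranking, they must be removed before it can suggest excitation.

The direction comes from the lagged covariance, which is

C = (n11·n00 − n10·n01) / N².

Rewriting the counts as probabilities gives

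C = P(i fires) × [P(j fires next | i fires) − P(j fires next)].

Now insert the student's values. The conditional probability is at least 0.12 and the overall probability is at most 0.02, so the bracket is at least 0.10 for all 200 pairs. Every leading score already reflects increased firing. Filtering by sign would remove none of them, and there are no negative pairs among them to rescue at another lag.

She can therefore read the ranking in the usual way and take its top 20 pairs. For each, she should evoke spikes in the proposed source and look for a consistent, short-latency excitatory response in the target. Shared input can also produce positive dependence, so the pairs remain candidates until those recordings are made.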